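A hasty reader blames a mycobacterial mutant's leaky envelope on its missing secretion system, ESX-5. But slow-growing mycobacteria can live without that system only if they are leaky, so isolating the mutant picks out cells with unrelated envelope defects.

Similarly, a drug that both inhibits HIV integration and silences the virus can look useless when viral copies are counted after a week. Untreated cells expressing viral genes are probably outgrown, while treated cells keep their silent copies. Both measurements describe whichever cells got around a handicap.

**Exercise.**

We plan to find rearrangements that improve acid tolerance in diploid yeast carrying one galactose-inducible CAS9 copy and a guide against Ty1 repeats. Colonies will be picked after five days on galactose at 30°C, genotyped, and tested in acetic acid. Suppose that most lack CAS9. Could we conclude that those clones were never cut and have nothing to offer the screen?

**Solution.** The cells must multiply under a harmful treatment before being examined, which favours any that evade it. Losing CAS9 permits growth here, as leakiness does in the mycobacteria and silence probably does in the infected cells.

Unlike the unrelated envelope defect, however, this escape is probably produced by the treatment. Cutting provokes chromosome loss and loss of heterozygosity, either of which can remove a single-copy gene. Discarding those clones would waste most of the library.

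So the conclusion is unsafe. On limited evidence, survivors mostly lack CAS9 yet average about three alterations, as clones do after a brief induction. Keep them, remove the guide plasmid, and sequence a pilot batch, tallying the event that removed CAS9 separately. For further libraries, give two to four hours of galactose followed by glucose, expecting similar clones with over 75% survival instead of about 0.1%.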